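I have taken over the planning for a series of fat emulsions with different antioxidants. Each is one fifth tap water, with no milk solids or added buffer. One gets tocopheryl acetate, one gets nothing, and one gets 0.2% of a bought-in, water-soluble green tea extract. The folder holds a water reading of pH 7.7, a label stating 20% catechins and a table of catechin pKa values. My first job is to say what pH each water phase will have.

I should test the tea powder itself in our tap water before committing to a number. All of it goes into one fifth of the batch, so the strength to test is 10 g/L.

The pKa table tempts me to write 6 or 7, but it tells me nothing about the other 80% of the powder. A supplier who wants catechins to keep has good reason to add acid, and our water has only a little bicarbonate to absorb it. I could be out by more than two units. For now I will write about 4.3 for the tea emulsion and about 7.7 for the other two. My tea figure comes from just one product, and added acid is only the likely explanation, so I will request the full specification.

In case our supply changes, I will titrate the same strength in distilled water up to pH 4.5. If that takes more milliequivalents per litre than the tap water's alkalinity, we should stay below 4.5. I also need readings on water melted out of the finished emulsions, and an extra control acidified to match the tea batch.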